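Because biological functions share parts and support, an alteration aimed at one can disable another and lead us to credit the wrong process.

Mice lacking the enzyme iNOS are irradiated and given new marrow to learn where the enzyme acts. This can also stop their lymph nodes from trapping lymphocytes, possibly through poor vessel dilation. Too few T cells arriving then looks like too few dividing.

Antibody mappers fill a gap in a viral protein's sugar coat to identify antibodies that bind there. One such mutation also blocks antibodies to a neighboring site, so these are wrongly counted as recognizing the gap.

**Practice case**

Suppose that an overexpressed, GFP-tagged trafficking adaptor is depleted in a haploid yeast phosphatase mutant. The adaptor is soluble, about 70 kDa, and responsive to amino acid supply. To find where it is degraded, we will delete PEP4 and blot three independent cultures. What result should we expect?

This also reads a single alteration as a single loss.

| Case | Intended loss | Extra loss | Overcredited |
|---|---|---|---|
| Mice | Host marrow | Trapping | Proliferation |
| Antibodies | Gap binding | Neighboring binding | The gap |
| Yeast | Vacuolar proteolysis | Possibly a destabilizing nutrient signal | The vacuole |

The adaptor may recover, even to near wild-type levels, without detectably entering the vacuole. The analogies cannot say how likely that is, and the signaling mechanism is unproven. Three observations help to interpret a rescue:

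- **Location:** a direct substrate should build up in the double mutant's CMAC-stained vacuoles.
- **Delivery:** with Pep4 present, it should give luminal fluorescence and free GFP near 27 kDa.
- **Modification:** compare mobility with and without phosphatase treatment. Reduced phosphorylation after deletion suggests an upstream effect.

Name the vacuole as the site only if the first two tests are positive.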